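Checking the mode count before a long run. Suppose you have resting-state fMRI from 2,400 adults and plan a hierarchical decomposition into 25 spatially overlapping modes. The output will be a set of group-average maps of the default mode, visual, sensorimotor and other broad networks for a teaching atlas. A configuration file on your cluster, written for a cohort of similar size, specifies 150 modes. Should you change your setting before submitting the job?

**When the setting matters.** The mode count needs attention when you analyse temporal connectivity, meaning the correlations between each person's mode time courses. With stochastic PROFUMO in about 1,000 or more adults, moving from 25 modes to 100–150 can make that connectivity far more alike across people. This may reflect fewer spurious edges or a stronger pull toward the group prior. For such work, a reasonable default is to fit both scales and choose by held-out prediction.

**Diagnosis.** Your atlas contains only group maps of broad networks. No connectivity matrix enters it, and about 25 modes is enough for those maps. A larger fit would keep the broad networks and add finer modes that you have no use for. At 150 modes, it can also occupy 10 cores and 90–100 GB of memory for four to nine days.

**Action.** Plan the usual inspection of the maps for empty modes and for motion, vascular or ventricular artefacts before you label them. Leave the setting at 25 and submit the job.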